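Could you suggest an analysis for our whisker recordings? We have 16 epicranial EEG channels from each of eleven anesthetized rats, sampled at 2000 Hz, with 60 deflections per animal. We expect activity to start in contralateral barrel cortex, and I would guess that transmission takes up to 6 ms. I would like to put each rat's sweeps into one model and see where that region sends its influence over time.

Give every sweep its own model, and average the connectivity afterward. At your sampling rate, a General Linear Kalman Filter fitted to all sweeps together with the usual constants can produce enough false links to bury barrel cortex. Its goodness of fit will not warn you.

1. Choose order 12 to span 6 ms, and set the noise covariance and coefficient drift constants to 0.02.
2. Filter each sweep, converting its lag matrices to A(f,t) = I − Σ_r A_r(t)exp(−2πifr/2000).
3. Calculate influence from j to k as |A_kj|²/Σ_m|A_km|², then average over sweeps and your frequency band.
4. At barrel cortex's peak, subtract the next strongest channel's summed outflow from its own. Bootstrap across rats, looking for a wholly positive 95% interval.
5. Compare expected targets with equally distant electrodes, and check latency against physiology, allowing for some filter lag.
6. Rerun with nearby orders and constants, because these values rest on little evidence.

If timing becomes crucial and you establish the delays, try joint fitting after antialiased downsampling to 500 Hz, with three lags and constants of 0.02–0.05.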